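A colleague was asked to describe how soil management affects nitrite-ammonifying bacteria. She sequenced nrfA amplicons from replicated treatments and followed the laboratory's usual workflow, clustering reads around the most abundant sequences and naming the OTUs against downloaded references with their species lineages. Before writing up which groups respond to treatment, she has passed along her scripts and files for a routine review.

Most people would begin as she did, by training a naive Bayesian classifier on the source organisms' lineages. That works when gene and organism share a history, but nrfA often departs from its hosts' tree. An OTU's closest matches may belong to unrelated phyla, none of which wins enough votes, so the name ends at Bacteria.

The chief revision is to relabel the references. She should determine each copy's clade from a protein phylogeny, never from its species name, and retain environmental clones with placeholder ranks. The clade then goes in front of every rank, as in `CladeX_Bacteria;CladeX_Phylum;` and onward to genus. After reclassifying, she can report a clade even where the phylum remains unresolved.

She should also replace greedy clustering with OptiClust at 97%, since oversized OTUs can mask treatment responses. Merely tightening the greedy threshold may multiply OTUs without helping.

Evidence for these changes is limited. She can check the labels by classifying against identical references with and without prefixes, comparing assignment at each rank, and scoring errors on withheld sequences.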